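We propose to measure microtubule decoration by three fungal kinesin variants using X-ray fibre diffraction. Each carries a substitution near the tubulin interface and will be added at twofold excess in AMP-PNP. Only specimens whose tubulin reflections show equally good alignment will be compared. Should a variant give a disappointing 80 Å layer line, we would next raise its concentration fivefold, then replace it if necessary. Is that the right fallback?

Poor fibre alignment would be most reviewers' first suspect, but your acceptance rule deals with it.

My concern is that both fallback steps equate a weak signal with little binding, although the signal also depends on how the protein sits once bound. Assays with a hidden second hurdle lose the unusual positives that clear only the first. A repaired cathepsin B relative, for example, can digest its substrates yet fail the standard inhibitor test for that enzyme family, possibly because other substitutions alter inhibitor binding.

Your second hurdle is axial order. A variant that fills every site but sways would diffract weakly, and extra protein would have nowhere to bind. You would then replace a good binder. The experimental precedent is thin and comes from cryo-EM, so I can only suspect this of your variants, although disorder weakens X-ray reflections too.

Please state that the layer line reflects both order and occupancy, and make separating them your first fallback. Co-sediment the variant in the same buffer and nucleotide, with a control lacking microtubules. Also image it by cryo-EM beside bare and saturated wild-type filaments, average unselected segments in real space, and integrate the density across a wide band outside the wall. If the density is substantial, report disordered decoration and keep the variant. Raise the concentration only if the density and the pellet both show that motor is lacking.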